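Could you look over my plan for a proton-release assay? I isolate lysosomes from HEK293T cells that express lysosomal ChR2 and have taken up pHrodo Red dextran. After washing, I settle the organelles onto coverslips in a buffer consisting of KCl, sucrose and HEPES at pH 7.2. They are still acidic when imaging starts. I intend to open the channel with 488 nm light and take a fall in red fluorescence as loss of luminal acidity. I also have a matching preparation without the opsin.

Your washed organelles sit in a buffer with no ATP, which leaves V-ATPase without fuel. The concern with ChR2 applies to living cells with a working pump, where illumination can lower lysosomal pH despite opening a route for protons. Nothing in your preparation can pump protons back in that way, so they should run down their gradient into the buffer. Go ahead with ChR2.

1. Record a pHrodo baseline before applying any blue light.
2. Illuminate at 488 nm and continue recording, using the least power that gives a clear change.
3. Treat the opsin-free preparation identically, at the same time after isolation, because isolated lysosomes gradually lose acidity and the dye can bleach.
4. Calculate F/F0 by dividing background-corrected intensity by its baseline value, and compare the two preparations.

Dimming beyond that of the control indicates a rise in luminal pH, just as you propose. Take the timing from your own traces, since kinetics in cells may not carry over, and run a calibration if you need pH units.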